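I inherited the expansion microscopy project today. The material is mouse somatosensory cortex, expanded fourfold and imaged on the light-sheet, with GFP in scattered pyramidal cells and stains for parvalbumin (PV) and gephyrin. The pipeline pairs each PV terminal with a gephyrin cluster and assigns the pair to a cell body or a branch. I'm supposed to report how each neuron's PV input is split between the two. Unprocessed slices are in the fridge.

What happens to unpaired terminals? They get discarded, however good the resolution. Gephyrin is undetectable at perhaps a fifth to a third of PV synapses on somata, versus a tenth on branches, so I'd understate the somatic share.

I'll stain fresh slices and pair VGAT-containing PV terminals with GABA-A α1 on the GFP surface instead. I can't assume α1 catches everything after expansion, either. I need reference synapses identified without it, giving me one detection rate for somata and another for branches. I'll divide each count, minus chance pairings, by its own rate.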